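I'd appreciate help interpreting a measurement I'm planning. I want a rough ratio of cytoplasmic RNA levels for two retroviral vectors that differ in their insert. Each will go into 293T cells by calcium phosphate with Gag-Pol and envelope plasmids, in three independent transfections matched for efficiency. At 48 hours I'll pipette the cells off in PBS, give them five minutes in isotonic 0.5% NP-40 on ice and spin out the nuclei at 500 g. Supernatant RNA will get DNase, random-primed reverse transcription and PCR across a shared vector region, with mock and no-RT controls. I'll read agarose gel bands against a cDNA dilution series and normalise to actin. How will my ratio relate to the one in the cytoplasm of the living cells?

My first question is how much RNA could enter or leave this fraction during handling. Five minutes in cold, isotonic NP-40 dissolves the plasma membrane while leaving nuclei and most of their large RNA complexes together. A 500 g spin pellets those nuclei but leaves polysomes and free capsids suspended. Vector RNA half-lives are probably hours, against minutes of handling on ice, and any modest losses should be similar for both vectors.

Could nuclear leakage distort the ratio? Suppose, roughly, that the cytoplasms hold 100 and 25 units, each nuclear pool holds 100, and 5% leaks. I would measure 105 to 30, or 3.5 instead of 4, which is within the uncertainty of a gel. Halving the ratio would take about 50% leakage, which is implausible with this gentle lysis. Small leaks would matter if one RNA were almost wholly retained in the nucleus, but nothing here suggests that.

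PCR saturation could compress the ratio more, since a fourfold difference is only two cycles' head start. However, my dilution series will show whether the vector and actin bands lie where intensity still tracks input. The shared amplicon and random priming limit bias from the inserts, and the no-RT controls will expose surviving plasmid.

I therefore expect my ratio to approximate the one in the living cytoplasm at 48 hours, to within roughly twofold. It will describe steady-state abundance of RNAs carrying that shared region, reflecting the combined effects of transcription, export, decay and loss into particles.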